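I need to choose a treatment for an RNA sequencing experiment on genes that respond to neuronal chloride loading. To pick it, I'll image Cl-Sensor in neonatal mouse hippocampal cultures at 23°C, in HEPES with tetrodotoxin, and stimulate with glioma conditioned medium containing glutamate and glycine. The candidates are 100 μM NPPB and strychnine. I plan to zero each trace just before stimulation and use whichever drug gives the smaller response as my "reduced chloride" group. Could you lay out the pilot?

Your rule could put the "reduced chloride" label on cells that have gained chloride. In these cultures, NPPB shrinks the evoked response while lifting the baseline, and zeroing just before stimulation hides the lift. Strychnine makes the response to this medium larger, along with the depolarization. Treat both increases as potentially real.

1. Record at least 4 minutes in matched vehicle, and use that as the reference for the whole trace. This matters most for your choice of group.

2. Add each drug alone. Give NPPB 3–4 minutes to settle, then stimulate. Extract the baseline shift, the evoked increment and the final level relative to vehicle.

3. Repeat in 8 mM external chloride. Replace NaCl and KCl with 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, keeping 2 mM each of calcium and magnesium chloride. For evoked comparisons, the stimulus must be low in chloride too. Expect the NPPB baseline rise largely to disappear, a result grounded in just a few cells whose pH was not followed.

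4. Count a rise that disappears as probably chloride. For one that remains, measure pH and check optical interference. Acid quenches YFP, and NPPB is a protonophore.

5. Use current clamp to see how each drug changes resting voltage and the depolarization caused by the medium. NPPB depolarizes these neurons by roughly 10 mV, so a smaller increment alone does not establish that you have blocked the entry route.

6. Leave the cause of the NPPB rise open. It could reflect depolarization driving entry or weakened extrusion, and the steps above cannot tell which. Attributing it to voltage would require imaging under gramicidin voltage clamp.

Choose by the final level relative to the original vehicle baseline. Sequence a "reduced chloride" group only for a drug that brings this level below that of stimulated vehicle controls, and drop the group if neither does.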